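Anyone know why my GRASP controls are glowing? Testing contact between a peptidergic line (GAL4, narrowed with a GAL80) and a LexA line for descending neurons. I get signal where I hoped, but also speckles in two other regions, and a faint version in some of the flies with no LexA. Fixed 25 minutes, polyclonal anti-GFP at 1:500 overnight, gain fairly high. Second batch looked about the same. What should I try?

My best bet is the antibody. Most anti-GFP polyclonals recognize the large GFP1-10 fragment on its own, so if your GAL4 drives that half, you'll get signal without any LexA. Image unamplified GFP in freshly dissected brains, or switch to a monoclonal that favors reconstituted GFP, such as Sigma's mouse clone GFP-20, starting around 1:200.

Next is leaky expression of the LexAop half, which can give real reconstitution without its driver. If native fluorescence persists in the no-LexA flies but disappears when you also remove the LexAop transgene, try another insertion site. Autofluorescence is the third candidate, especially at high gain. It survives omitting the primary and usually shows in several channels.

To sort these out in one round, run the full genotype, no-LexA flies and flies with only the GAL4-driven half. Split each between no antibody, polyclonal and monoclonal. Set the gain on your expected contact site and keep it fixed. Staining in the single-half flies with only the polyclonal confirms the antibody problem.

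Don't dismiss the two extra regions yet. Label both lines with ordinary membrane reporters, keeping the GAL80 in, to see whether they overlap there. GAL80 can leave whole cell groups active even when they express the gene whose promoter drives it, so check the labeled somata against the parent GAL4's cell types. If extra groups remain, their fibers could contribute at any of the three sites, so confirm your contact with an independent, narrower driver. If the speckles persist and need both drivers, try synaptobrevin GRASP or t-GRASP, which are more selective for synapses. Peptides can act at a distance, so a negative result wouldn't exclude signaling.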